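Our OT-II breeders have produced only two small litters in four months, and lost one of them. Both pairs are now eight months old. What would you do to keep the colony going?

I'd replace the breeders now, because age is the likeliest problem. Females on a B6 background are often fading by eight months, while males usually stay fertile longer. Give each male two C57BL/6J females aged 7 to 10 weeks, and pair any surviving transgenic offspring with young mates at 6 to 8 weeks. Keep the old females until the new cages produce, and hold off using pups for experiments.

Hemizygous OT-II mice are fine for most work, and you can type them by PCR or by staining blood for CD4, V alpha 2 and V beta 5. If yours carry a Rag knockout or CD45.1, use matching females or allow another generation to recover the genotype.

Check plugs each morning for the first week, then weigh the females. A gain of 2 to 3 g by about day 12 usually means pregnancy, and the pattern tells you what else needs fixing:

- If there are no plugs, or repeated plugs without pregnancy, suspect the male and replace him after three or four weeks.
- If pups are born but lost, suspect disturbance or poor mothering. Use a quiet rack position, extra nesting material and breeder chow, and avoid cage changes from a few days before birth until about five days after.
- If other lines are also struggling, ask the facility about noise, lighting and recent health screens.

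Leave the male in to catch the postpartum oestrus, if your cage limits allow. It's also worth mating a couple of CD-1 females at the same time as foster mothers. Move any scattered pups without milk spots promptly to a dam whose litter is within a day or two of their age.

Ask today about a young OT-II male from a neighbouring lab or JAX, since transfers can take weeks, and bring him in if there are no pregnancies within a month. Once the colony recovers, start a new pair every two months and retire females at around seven months.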